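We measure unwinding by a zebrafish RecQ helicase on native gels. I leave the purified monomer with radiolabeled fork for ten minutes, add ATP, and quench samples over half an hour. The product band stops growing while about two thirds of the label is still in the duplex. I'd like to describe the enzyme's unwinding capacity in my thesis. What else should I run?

Run a parallel time course in which the enzyme spends those ten minutes with ATP and magnesium, and start it by adding the fork. Keep temperature, final concentrations and quenching identical. Meeting DNA first can roughly halve a helicase's yield, even for monomers, and a gel would register that loss just as fluorescence does. Your present endpoint may therefore understate capacity.

Support comes from a single yeast helicase, so treat this as a test. Report both endpoints with their order of addition. If they coincide, pursue reannealing, enzyme decay and ATP depletion.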